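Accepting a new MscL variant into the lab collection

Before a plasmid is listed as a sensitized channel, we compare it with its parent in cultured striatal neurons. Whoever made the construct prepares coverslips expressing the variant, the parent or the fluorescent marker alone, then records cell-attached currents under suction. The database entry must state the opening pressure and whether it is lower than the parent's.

A patch often gives partial responses at first and full responses only after repeated suction. Partial thresholds can be nearly identical across variants, so dismissing later changes as drift can get a good construct rejected.

1. Match pipettes at 6–10 MΩ and standardize timing, so that pressures are comparable.
2. Pull through any flickers to about 150 mmHg, release and await recovery. Allow roughly ten cycles, giving the patch a chance to convert.
3. Hide construct and pressure to keep sorting unbiased. Call small bursts partial, and call large, low-noise, sharply closing currents full. Discard sweeps with unrecovered baselines.
4. Average onset pressures by class in each cell and judge the variant on full responses, since mixing classes blurs the effect.
5. Log partial thresholds, conversion cycles and the share of unconverted patches. Leave missing full values blank, because substitutes can inflate them.
6. Confirm that full thresholds plateau, excised patches agree and marker-only cells show nothing comparable. These checks matter because the pattern is not established across variants.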